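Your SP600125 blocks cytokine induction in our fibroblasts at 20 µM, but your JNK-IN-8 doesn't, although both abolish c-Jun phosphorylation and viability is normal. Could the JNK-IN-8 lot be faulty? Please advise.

A faulty lot is unlikely, because the loss of c-Jun phosphorylation shows that your JNK-IN-8 is inhibiting JNK. The likeliest explanation is that SP600125 blocks cytokine induction through another target. At 20 µM it inhibits many other kinases, whereas JNK-IN-8 is considerably more selective.

The other possibility worth checking is that JNK inhibition is incomplete over the full induction period, particularly if you measured phospho-c-Jun only early on. JNK-IN-8 binds covalently and needs time to act, so pretreat at 1 to 3 µM for about three hours and leave it in during stimulation. Measure phospho-c-Jun, total c-Jun and cytokine in the same experiment, both early and at harvest, with matched DMSO controls. Phospho-JNK is not a useful measure of inhibition, as it can persist.

Alongside that, titrate SP600125 from 1 to 20 µM, with and without JNK-IN-8. If it still suppresses the cytokine when JNK is already fully blocked, the effect is off-target. For independent confirmation, knock down JNK1 and JNK2 together, since they can compensate for each other. If induction survives that too, I would look at NF-κB and p38 next.

Should phospho-c-Jun return despite fresh compound and adequate pretreatment, please send the lot number, blots and storage details so that the material can be investigated.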